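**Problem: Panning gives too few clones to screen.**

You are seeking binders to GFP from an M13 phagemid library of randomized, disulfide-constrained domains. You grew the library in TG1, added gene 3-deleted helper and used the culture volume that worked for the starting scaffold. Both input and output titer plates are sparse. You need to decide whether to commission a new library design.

**Remedy:** Remake the phage by electroporating purified library plasmids into an F-negative strain, such as DH5alpha, that already maintains the helper genome. Take the DNA from the original, unselected TG1 stock grown without helper. Aim for at least three times as many transformants as clones. After recovery, grow overnight at 32°C with selection for both plasmids, then titer on TG1, expecting 10^10 to 10^11 units per mL.

**Likely cause:** Superinfection can produce orders of magnitude fewer particles from a library than from its scaffold. Many variants may never have met GFP, so the failed selection says little about the design. Spread of harmful phagemids through F pili is a possible but unconfirmed explanation.

**Confirmation:** Superinfect scaffold cells, library cells and an equal mixture. A mixed yield far below half the scaffold yield points to suppression by the library.

**Before redesigning:** Repeat the selection with hundreds to thousands of copies per clone, calculated as titer × volume / library size. Recover in TG1, but return to the F-negative producers each round. If binders remain absent, check folding and display.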